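Seeing activity on only one side of a brain map, you might conclude that the other side was idle. But EEG equipment worn during scanning can dim part of the image, probably through its cables. The software takes dim tissue for something outside the brain and never tests it.

The general trouble is that a definition based on how most examples look erases the exceptions, and what survives seems to confirm a tidy pattern.

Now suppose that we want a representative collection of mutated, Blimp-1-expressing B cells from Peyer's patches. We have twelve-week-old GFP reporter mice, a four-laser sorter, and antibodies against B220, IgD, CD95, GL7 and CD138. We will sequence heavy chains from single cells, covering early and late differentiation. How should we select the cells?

Notice that we want cells in transition, while our markers describe settled states. Make any such marker compulsory, and you risk deleting whatever has moved furthest from that state. Here a GL7-high gate would act as the brain mask. In spleen, germinal center cells apparently lose GL7 as Blimp-1 rises, so we might falsely conclude that Peyer's patches hold few advanced cells.

That is only a suspicion in the gut, where stimulation is continuous. So gate B220-positive, IgD-low, CD95-positive cells, and spread them out by GL7 and GFP. In an early splenic response, you keep the GL7-positive reporter-expressing cells and the mutated GL7-low bright cells, and discard the mostly germline GL7-negative dim cells. Here, first sequence a few cells from every fraction, including conventional plasma cells, which may also be mutated. Use follicular B cells to measure error, and retain the fractions in which most cells exceed it.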